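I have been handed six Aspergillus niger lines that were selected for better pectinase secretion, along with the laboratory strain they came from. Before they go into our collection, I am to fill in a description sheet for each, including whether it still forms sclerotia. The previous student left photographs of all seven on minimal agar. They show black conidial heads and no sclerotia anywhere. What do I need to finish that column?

Those photographs cannot answer it, because the ancestor makes essentially none on ordinary agar either. I need separate plates of malt extract agar with 1% (v/v) Triton X-100, which induces sclerotia. Adding it to our minimal or complete medium would not work. I will spread 25–100 conidia per plate, incubate at 30°C and count sclerotia per colony on day 6, checking blanks again on day 14. The ancestor goes on the same batch. I will enter a zero for induced sclerotia only if the ancestor responds and that line grows adequately.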